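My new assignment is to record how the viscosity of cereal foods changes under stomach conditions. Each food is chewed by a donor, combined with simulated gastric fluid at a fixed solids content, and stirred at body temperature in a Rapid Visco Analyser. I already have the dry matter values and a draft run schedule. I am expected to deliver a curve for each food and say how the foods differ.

A quick run could report the drag of one circling lump as the viscosity of the digest, because a smooth cup lets a cohesive bolus ride with the paddle. I need something stationary to break it against. I will retain the standard paddle and mount three upright plastic baffles (1 × 1 × 50 mm) evenly around the wall, leaving roughly 1 mm of clearance. After confirming by eye that the lump disperses, I will compare baselines for viscosity and keep the brief spikes, probably caught fragments, as a qualitative record of disintegration.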